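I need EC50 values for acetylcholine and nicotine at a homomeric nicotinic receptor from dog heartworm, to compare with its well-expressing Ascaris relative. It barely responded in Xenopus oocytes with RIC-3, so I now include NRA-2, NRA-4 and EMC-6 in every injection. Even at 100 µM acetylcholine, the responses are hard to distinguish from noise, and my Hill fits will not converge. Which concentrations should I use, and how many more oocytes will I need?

Each current comes from receptors that the oocyte has translated, assembled and delivered to its surface. Extra helpers may unbalance assembly or compete for translation, so three that are useful separately can leave almost no current together. Your mixture may be hiding a good helper, and more concentrations will not fix that.

Return to receptor plus RIC-3, and make separate groups adding only NRA-2, only NRA-4 or only EMC-6. Use 12.5 ng per cRNA in 50 nL, with the Ascaris receptor as a positive control. Test 12 to 15 oocytes per group at 100 µM acetylcholine on matched days, until at least day three. The ranking of helpers is uncertain, so confirm yours in a fresh batch. Accept a second helper only if it improves on the best single one at equal total RNA.

Then collect your curves. If responses are still too small, insert the large intracellular loop from Ascaris in place of the native one and rescreen. That can shift EC50 values roughly twofold, so compare the reciprocal chimera with the Ascaris parent and call your estimates approximate.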